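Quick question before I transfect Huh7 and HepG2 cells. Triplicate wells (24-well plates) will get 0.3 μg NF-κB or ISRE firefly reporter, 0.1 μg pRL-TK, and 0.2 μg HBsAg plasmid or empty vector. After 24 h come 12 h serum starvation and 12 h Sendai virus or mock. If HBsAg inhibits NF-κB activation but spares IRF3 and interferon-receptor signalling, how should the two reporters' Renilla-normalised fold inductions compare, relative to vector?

My first thought is whether HBsAg expression could drain shared machinery or shift Renilla. It accounts for a third of the 0.6 μg of DNA, and total DNA is matched. Suppose it changed the firefly-to-Renilla ratio by roughly 30%. That factor would appear in both mock and Sendai wells and cancel when I divide each infected value by its own mock. To mimic selective inhibition, it would have to depend on both infection and the reporter used, which seems unlikely with the same Renilla plasmid in both assays.

Next I weigh dilution and timing. Co-delivered plasmids mostly enter the same cells, so untransfected cells contribute no light to dilute the effect. HBsAg has 36 hours to accumulate before infection, and 12 hours is enough for signalling and luciferase production. NF-κB can support interferon-β production, so ISRE might lose a little secondary stimulation, but IRF3 activates it directly and untransfected neighbours still supply interferon.

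I therefore expect lower NF-κB fold induction with HBsAg, while ISRE induction stays close to vector. For illustration, NF-κB might fall from tenfold to fourfold while ISRE remains around twentyfold. The pattern should hold in both lines, although the magnitudes may differ.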